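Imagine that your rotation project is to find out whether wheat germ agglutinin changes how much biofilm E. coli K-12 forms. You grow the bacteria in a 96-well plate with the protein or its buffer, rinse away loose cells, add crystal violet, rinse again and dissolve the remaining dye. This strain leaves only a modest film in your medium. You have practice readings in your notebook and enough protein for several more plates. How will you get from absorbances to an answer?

Put four groups on every plate. Call the cultures with protein Cp and those with buffer Cb. Call sterile medium with protein Sp and sterile medium with buffer Sb. Handle them identically, average the replicate wells, and plot all four before doing any subtraction.

Now, most of you will want to calculate Cp − Sp. This is the decision that matters most. You would be assuming that the protein contributes the same colour whether or not bacteria are present. Yet a sterile protein well can come out darker than a culture containing that same protein. Subtract it and you have negative biofilm, and an inhibitor that may have done nothing. Perhaps protein coats the plastic, and bacteria digest it or compete for space. Those explanations are untested, and we don't know how common the problem is, so look at your own controls.

Instead, take Sb away from both cultures. Their difference is D = Cp − Cb, which you test across independent experiments. Beside it, report the interference, I = Sp − Sb. If Sp is clearly above Cp, it cannot be the culture's background, and turning negatives into zeros repairs nothing. If Sp is below Cp, you still haven't shown that the backgrounds match.

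How wrong could you be? If a fraction f of the interference survives in the culture, the true effect is D − fI. For f between zero and one, that runs from D − I to D, before sampling error. When I is tiny, the blank hardly matters.

Finally, interpret. Cb must clearly exceed Sb, or you have too little biofilm to detect inhibition. For D near zero, say that staining did not detectably change, and disclose I. Extra dye cannot explain a clearly negative D, but it could explain a positive D smaller than I. Settle doubtful cases with microscopy or viable counts of attached cells.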